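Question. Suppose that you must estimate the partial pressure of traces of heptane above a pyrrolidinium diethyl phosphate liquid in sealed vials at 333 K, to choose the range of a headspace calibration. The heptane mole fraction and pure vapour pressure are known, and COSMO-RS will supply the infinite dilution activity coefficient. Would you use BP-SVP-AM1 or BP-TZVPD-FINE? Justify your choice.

Model answer. The options differ in how carefully they calculate the input to an empirical model. Greater care there guarantees little, because the final answer also carries the errors of the empirical part. A more expensive method can exchange one bias for a larger one.

In COSMO-RS the weak link is probably the treatment of interactions, more than the description of each molecule. Partial pressure is the product of mole fraction, activity coefficient and pure vapour pressure, so any bias passes straight into the calibration range. Its direction has to be learned from experiment. In these liquids FINE can overestimate alkane coefficients roughly tenfold, which could leave the samples below the lowest standard.

I would start with BP-SVP-AM1, which tends to be closest for hydrocarbons while still underestimating them. BP-TZVP is no compromise, since it underestimates more. The choice goes by solute family, and for an alcohol, ketone or ether I would take FINE.

I would use AM1 geometries followed by BP/SVP COSMO single points for both ions and heptane, and extend the standards well beyond twice the predicted pressure. Because laboratories do not all find this ordering, I would check all three levels against measured alkane values in a liquid with this anion, and keep the one with the smallest root mean square logarithmic error.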